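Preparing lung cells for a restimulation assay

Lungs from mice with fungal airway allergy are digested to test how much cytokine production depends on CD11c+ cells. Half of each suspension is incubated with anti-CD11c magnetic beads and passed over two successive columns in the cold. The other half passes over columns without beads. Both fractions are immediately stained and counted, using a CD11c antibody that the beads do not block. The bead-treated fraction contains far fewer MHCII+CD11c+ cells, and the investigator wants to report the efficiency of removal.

The broad gate is a suitable measure here. It becomes unreliable when living mice undergo days of CD11c-directed depletion during lung inflammation. In that setting, CD64+ inflammatory dendritic cells can accumulate and conceal the loss of conventional dendritic cells. These cells, however, were removed from a cold suspension and counted at once. Nothing could enter the tube, and there was no time for another population to develop. The fall in the total therefore measures removal directly.

Gate live, single CD45+ cells and apply identical MHCII and CD11c boundaries to both fractions. Convert events to absolute numbers, adjusting for any difference in starting cell input. For each lung, calculate efficiency as 1 − (bead-treated count / mock-treated count), then report the mean and spread across animals. Check T cell recovery as well, so that cultures receive comparable numbers of responders.

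Proceed with restimulation if removal meets the assay's requirement. Describe the fraction as CD11c-depleted, since the beads also capture alveolar macrophages.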